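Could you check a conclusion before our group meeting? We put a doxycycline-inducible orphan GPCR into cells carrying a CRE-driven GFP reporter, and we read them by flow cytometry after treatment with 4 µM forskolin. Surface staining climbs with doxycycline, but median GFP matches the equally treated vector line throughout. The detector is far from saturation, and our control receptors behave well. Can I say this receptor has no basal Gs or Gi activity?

Flat GFP can arise from a silent receptor or from one whose Gs stimulation cancels its Gi inhibition. Induction strengthens both, so neither expression nor detector headroom settles it.

Repeat the induction series at 0, 5 and 50 µM forskolin as starting points, dividing each median by that of identically treated vector cells. Low background favors detecting Gs, and high background favors Gi. Then disable each pathway at submaximal forskolin. A rise above vector with pertussis toxin points to Gs, while suppression in Gαs/olf knockout cells that still respond to forskolin supports Gi. For now, report no net change at 4 µM.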